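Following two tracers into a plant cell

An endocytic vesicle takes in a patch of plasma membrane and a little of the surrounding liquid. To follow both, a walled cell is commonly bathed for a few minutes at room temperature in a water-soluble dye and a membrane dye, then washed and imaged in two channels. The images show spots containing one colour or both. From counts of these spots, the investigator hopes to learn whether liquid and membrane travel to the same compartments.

Dyes added together may cross the wall at different rates, so early vesicles can carry one colour without any sorting. Instead, chill the cells and load both dyes together on ice for about 45 minutes. Cold pauses endocytosis while both reach the membrane. Wash cold, warm for about 40 minutes, and divide double-labelled spots by all fluid-labelled spots. Compare with warm loading at the same chase time. A mismatch that largely disappears probably reflects staining or detection. The wall explanation remains unproven, and these timings suit Chara, so establish loading time and cold recovery in other species.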